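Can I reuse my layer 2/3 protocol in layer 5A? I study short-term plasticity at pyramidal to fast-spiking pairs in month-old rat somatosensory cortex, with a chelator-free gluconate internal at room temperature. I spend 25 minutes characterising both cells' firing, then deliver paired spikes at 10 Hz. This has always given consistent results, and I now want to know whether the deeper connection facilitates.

Your delay could hide facilitation. Layer 2/3 stays stable, but in layer 5A, presynaptic dialysis apparently boosts release probability even without chelator. Over 20–30 minutes, EPSPs grow almost twofold, failures become rarer and paired-pulse ratio drops. Measure immediately after pyramidal break-in and again after 30 minutes, reporting both.

Then establish the source yourself instead of adopting another synapse's mechanism. Once a pair is 45 minutes old, swap in a fresh connected pyramidal cell. In other pairs, swap the interneuron. The swap that restarts growth points to the responsible side.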